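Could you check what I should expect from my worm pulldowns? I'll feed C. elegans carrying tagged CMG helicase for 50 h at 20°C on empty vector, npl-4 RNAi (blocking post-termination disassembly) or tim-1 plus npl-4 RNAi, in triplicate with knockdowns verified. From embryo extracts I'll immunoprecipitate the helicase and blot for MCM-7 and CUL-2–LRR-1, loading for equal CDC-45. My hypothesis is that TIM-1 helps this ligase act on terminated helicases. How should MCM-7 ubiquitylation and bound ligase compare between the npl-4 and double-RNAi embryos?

I'll follow the helicase from plate to blot. Feeding npl-4 RNAi should trap terminated, ubiquitylated CMG. It also disturbs other CDC-48 substrates and the ubiquitin pool, but both key samples share that. Adding a second RNAi could dilute the first, but your verified knockdowns cover this.

TIM-1 also supports fork progression, so I wonder whether depleting it could leave helicases stalled before termination, where the ligase doesn't act. At equal CDC-45, that would mimic a direct role. To explain a large drop, though, much of the recovered CMG would have to shift from terminated to unterminated. TIM-1 isn't essential for unwinding, early embryos have closely spaced origins, and terminated complexes accumulate when NPL-4 is missing. Slower forks should mostly still meet, so I expect a minor contribution.

Then there is the handling. Bleach, if used to isolate embryos, is largely kept out by the eggshell, and the tag, beads and freezing are common to all samples. Washes can strip ligase and deubiquitylases can trim chains, but cold processing with an inhibitor should preserve the comparison. Nuclease is more interesting, because digesting fork DNA removes the strand that normally keeps the ligase off active helicases. That could allow some binding after lysis. Substantial new ubiquitylation would need ATP and active enzymes in a cold, diluted extract, which is unlikely and would show in the empty-vector lane. I'd therefore treat bound ligase as a measure of association that needn't all have occurred in the embryo.

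If your hypothesis holds, npl-4 embryos should give a strong ladder of ubiquitylated MCM-7 with readily detectable CUL-2 and LRR-1. At equal CDC-45, the double RNAi should give fewer and shorter chains, more unmodified MCM-7 and less bound ligase. I'd expect a clear reduction with some signal remaining, since the ligase also contacts CMG itself. Empty vector should show little ubiquitylation.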